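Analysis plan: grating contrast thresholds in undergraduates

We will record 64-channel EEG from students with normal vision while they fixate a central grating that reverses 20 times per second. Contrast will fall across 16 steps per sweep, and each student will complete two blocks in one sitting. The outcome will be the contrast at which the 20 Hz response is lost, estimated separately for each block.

After bad channels are repaired, the mean of O1, O2, Oz, POz and Iz will be subtracted from every channel. This is the key choice, because the customary whole-head average gives lower z-scores and less repeatable within-session thresholds in such recordings. Oz will stay in the reference although the response peaks there. Its inclusion only rescales its waveform, leaving its z-score unchanged.

One-second epochs will be averaged in the time domain for each contrast step and then Fourier transformed. We will calculate z as the 20 Hz amplitude minus the noise mean, divided by the noise standard deviation, taking noise from 13–18 and 22–27 Hz.

For each student, we will use the electrode with the highest mean z over the eight highest contrasts. The five re-referenced occipital waveforms will never be averaged, since they sum to zero.

Reading from high to low contrast, we will report as each block's threshold the last nonsignificant step for which at least three of the four preceding steps exceed z = 2.33.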